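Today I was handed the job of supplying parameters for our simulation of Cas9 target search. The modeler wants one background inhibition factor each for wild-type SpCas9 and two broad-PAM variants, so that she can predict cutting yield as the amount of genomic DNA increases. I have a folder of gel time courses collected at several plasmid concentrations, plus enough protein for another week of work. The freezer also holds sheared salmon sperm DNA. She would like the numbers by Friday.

The standard shortcut would be to fit rate against plasmid mass and convert to genomic DNA by counting PAMs and seeds, but that could greatly overpredict yield. At several tenths of a milligram per milliliter, sheared genomic DNA can hold wild-type to a small fraction of the target while barely changing its fast rate relative to plasmid. Broad-PAM variants may show nothing. A lone rate factor would have every simulated reaction eventually finish.

So the salmon DNA needs its own dose series. I will preload target with 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, start with ribonucleoprotein, and collect points from the first seconds through two hours. Then I will fit these and the old gels, as absolute cleaved fractions, to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), keeping one term where two are unsupported.

She will get amplitudes and rates against dose for each DNA, with bounds wherever product is undetectable. Enzyme ratios will come only from doses where all three cut. I must also tell her that these values may not hold for intact genomes or chromatin.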